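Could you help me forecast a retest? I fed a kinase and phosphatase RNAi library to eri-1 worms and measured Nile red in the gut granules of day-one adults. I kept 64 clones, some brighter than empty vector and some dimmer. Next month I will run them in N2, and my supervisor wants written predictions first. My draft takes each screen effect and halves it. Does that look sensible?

Predict many weaker effects, plus a separate handful that reverse, possibly strongly. Halving cannot produce those, yet eri-1 deepens knockdown and reaches neurons, and either could change the direction. Evidence on frequency and cause is thin, so run both strains together, stage-matched. Calculate log2(knockdown/own strain's empty vector), test two-sided, and independently repeat clones whose confidence intervals fall on opposite sides of zero. Before calling these noise, dilute their bacteria with empty-vector bacteria in eri-1. If the N2 direction appears, depth is the likely cause. Otherwise, compare gut-restricted with neuronal knockdown.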